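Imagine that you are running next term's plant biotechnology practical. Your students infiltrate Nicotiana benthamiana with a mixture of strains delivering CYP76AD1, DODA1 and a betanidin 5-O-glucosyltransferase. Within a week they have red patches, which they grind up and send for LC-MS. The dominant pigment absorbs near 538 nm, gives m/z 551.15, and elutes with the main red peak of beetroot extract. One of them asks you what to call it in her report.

Before you answer her, ask yourself which enzyme put the sugar on. There is a version of this experiment in which the familiar name misleads you. If the leaf receives only the first two genes, it has to finish the molecule with whatever enzymes it owns. The likely result, on the little evidence available, is gomphrenin I, with glucose at position 6. Since that looks like betanin by mass and color, you would need standards of both to settle the matter.

Now look at what went into her syringe. The third strain delivered a 5-O-glucosyltransferase, and betanidin with glucose at position 5 is betanin. She supplied the finishing step herself, so that reason for doubt does not apply. Her mass, her absorbance and her retention match to beetroot all agree with the pathway she built.

Tell her to call it betanin. She should show the leaf and beetroot traces together, state those three observations, and move on to working out how much pigment her leaves made.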